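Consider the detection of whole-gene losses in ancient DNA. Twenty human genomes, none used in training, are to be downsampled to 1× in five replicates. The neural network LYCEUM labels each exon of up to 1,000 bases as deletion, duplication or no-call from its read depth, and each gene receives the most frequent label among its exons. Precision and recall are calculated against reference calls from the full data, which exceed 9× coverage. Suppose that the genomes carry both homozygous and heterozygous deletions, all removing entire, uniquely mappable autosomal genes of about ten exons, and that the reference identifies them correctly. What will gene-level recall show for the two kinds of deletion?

Read depth reflects copy number. A homozygous deletion leaves essentially no reads over a uniquely mappable gene, whereas a heterozygous deletion halves the expected count. At 1×, with ancient fragments of roughly 50 bases, a 200-base exon receives about four reads normally, two with one copy and none with both copies lost. Random sampling makes counts of two and four hard to distinguish, and uneven ancient DNA coverage adds further noise. An absence of reads is a stronger signal, and in a homozygous loss it recurs at every exon.

One might worry that the vote hides a conflict between deletion and duplication calls. For that to decide a gene's label, several exons with half or none of their normal DNA would have to appear to have extra copies. This is unlikely here, because every exon shares the same loss and unique mapping leaves little opportunity for stray reads. An occasional false duplication will be outvoted. The real contest is between deletion and no-call.

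Gene-level recall should therefore be high for homozygous deletions and lower for heterozygous ones. Homozygous losses should give largely concordant deletion votes across the five replicates. Heterozygous losses will more often yield a majority of no-calls, especially when their exons are short, and borderline genes will be found in some replicates and missed in others. The size of the gap depends on the network's calling threshold, which the experiment will reveal.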